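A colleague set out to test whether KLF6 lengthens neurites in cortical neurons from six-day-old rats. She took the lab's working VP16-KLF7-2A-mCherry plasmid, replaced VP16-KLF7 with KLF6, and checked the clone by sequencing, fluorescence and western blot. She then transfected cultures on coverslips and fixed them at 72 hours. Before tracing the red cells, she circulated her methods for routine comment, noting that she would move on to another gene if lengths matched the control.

These coverslips cannot rule KLF6 out. Placing it before 2A-mCherry can take away the majority of its growth effect, leaving a remainder easily lost in culture variation. The parent plasmid's success offers no protection, because relatives can differ in what they tolerate. Her checks address expression, which does not establish full activity.

She should restore the stop codon and express wildtype KLF6 alone from a CMV vector. A second plasmid carrying EGFP should mark the cells, at one part to four parts KLF6. Controls should receive the same amounts with EBFP replacing KLF6. Nearly all green neurons should then have elevated KLF6 in the test wells, which she can confirm by antibody staining.

Keeping her present timing, she should trace βIII-tubulin in a minimum of 200 green neurons per condition and compare culture means over three or more litters.

The loss is unexplained and its size uncertain, so her original clone is worth running alongside. Its gain over control, divided by the untagged gain over control, gives the activity retained. Unless that is about one, she should retire it.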